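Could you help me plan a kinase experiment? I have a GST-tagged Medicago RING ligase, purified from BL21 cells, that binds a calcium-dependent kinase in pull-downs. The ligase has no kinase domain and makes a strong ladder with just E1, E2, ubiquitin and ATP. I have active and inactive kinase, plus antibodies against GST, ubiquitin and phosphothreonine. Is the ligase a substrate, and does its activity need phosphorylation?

The usual approach compares purified ligase with and without kinase, but it assumes that the ligase starts unphosphorylated. Bacterial kinases may already have filled its sites and switched it on. Evidence for this is limited, so check your preparation.

1. Dialyze into 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed. Save an untreated portion.
2. Treat with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, using enough that the phospho-signal falls no further. Carry a mock without enzyme throughout.
3. Repurify on glutathione resin. Avoid heat and EDTA, which can damage the zinc-binding RING.
4. Add active or inactive kinase with 0.2 mM ATP for one hour at 30°C, in buffer containing magnesium and calcium.
5. Compare all samples for phosphothreonine signal divided by GST signal, and assay equal amounts for activity. Check that ubiquitinated kinase is not inflating the ladder.

If both readouts fall and then recover with active kinase, phosphorylation probably promotes activity. If activity survives verified dephosphorylation, phosphorylation is dispensable in this assay.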